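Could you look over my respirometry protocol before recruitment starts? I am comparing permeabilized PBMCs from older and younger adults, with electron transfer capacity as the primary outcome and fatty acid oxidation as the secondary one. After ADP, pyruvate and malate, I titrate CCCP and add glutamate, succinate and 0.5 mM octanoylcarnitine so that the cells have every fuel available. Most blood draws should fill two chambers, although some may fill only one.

The change that matters most is to read your primary outcome without octanoylcarnitine. At that concentration it can depress uncoupled PBMC respiration, leaving you with a falsely low maximum.

Stop adding fuels after succinate, readjust CCCP to peak flux, and take the plateau. Finish with antimycin and subtract the oxygen consumption that remains.

For your secondary outcome, start a parallel chamber without CCCP. Establish a baseline with ADP and 0.1 mM malate, then supply octanoylcarnitine and cytochrome c, in that order. The rise from baseline to the rate after cytochrome c is your fatty acid oxidation value.

When a draw fills just one chamber, spend it on electron transfer capacity. Adding the fatty substrate at the end will not recover the secondary outcome. If you must have both, add it early, while the cells are coupled, but first confirm in a few paired runs that the eventual uncoupled rate matches an otherwise identical run without it. That check matters because the evidence is limited to individual traces, and no reliable correction factor exists.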